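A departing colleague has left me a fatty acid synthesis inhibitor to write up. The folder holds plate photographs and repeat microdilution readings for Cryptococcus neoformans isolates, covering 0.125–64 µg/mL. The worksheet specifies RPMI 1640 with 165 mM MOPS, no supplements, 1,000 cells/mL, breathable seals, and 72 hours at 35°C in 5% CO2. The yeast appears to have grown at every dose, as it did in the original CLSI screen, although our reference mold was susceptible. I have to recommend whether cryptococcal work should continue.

The worksheet says 5% CO2, and that settles my main question about a negative result for this kind of compound. Cryptococcus can appear untouched by a lipid synthesis inhibitor in room air yet be inhibited at the CO2 concentration of tissue. Had I inherited only the CLSI screen, I would leave the decision open. These plates already had host-like gas and seals that let it through, so I can proceed with an ordinary review.

First, I will check the controls. Drug-free wells should show solid growth, uninoculated wells should be clear, and solvent alone should have had no effect. I will also look over the comparator drug readings and any record of the final pH.

Second, I will verify the dosing. That means recalculating the dilutions, looking for precipitate in the photographs and confirming that the mold was tested with the same batch. If the upper wells precipitated, I will limit my claim to the soluble range.

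Third, I will reread each row against its own growth control. The minimum inhibitory concentration is the lowest dose with no visible growth. Where even the top well is cloudy with yeast, I will enter "greater than 64 µg/mL," since entering 64 would imply an endpoint that nobody observed.

Fourth, I will compare the repeats for each isolate. Agreement within one twofold dilution is acceptable, and consistently off-scale readings count as agreeing. Any larger disagreement or failed control calls for a routine rerun.

Fifth, I will tabulate the values with their medium, temperature, duration and atmosphere, placing the original screen and the mold result beside them.

If those checks hold, I will recommend deprioritizing C. neoformans for this compound, with no further experiments. I will confine that conclusion to this molecule and the isolates and concentrations tested. Work on the mold can continue on its own merits.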